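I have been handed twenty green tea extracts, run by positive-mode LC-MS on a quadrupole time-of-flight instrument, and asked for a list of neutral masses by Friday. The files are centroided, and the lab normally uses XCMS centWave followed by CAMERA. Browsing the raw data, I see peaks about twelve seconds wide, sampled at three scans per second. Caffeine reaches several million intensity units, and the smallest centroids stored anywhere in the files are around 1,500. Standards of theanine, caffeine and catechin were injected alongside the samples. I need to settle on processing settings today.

The usual first move is to match centWave's peak width to the chromatography, keep the default prefilter and pass the features to CAMERA. Is there any reason not to?

That route goes wrong when intensities are numerically small, as they can be in centroided TripleTOF files. The default `prefilter = c(3, 100)` requires three scans at 100 or more, so faint adducts vanish while protonated ions survive. CAMERA then lacks the second ion it needs to infer a mass.

But my smallest centroids are around 1,500, and a peak spans dozens of scans. Any real trace in these files clears that absolute threshold, so disabling it would rescue nothing useful. The default stays.

I will pick peaks with `ppm = 15`, `peakwidth = c(5, 20)` and the lab's normal signal-to-noise threshold, then run `groupFWHM`, `findIsotopes`, `groupCorr` and `findAdducts`. As always, I will confirm that the three standards receive their correct masses, and mark unannotated features as tentative [M+H]+ candidates before sending the list.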